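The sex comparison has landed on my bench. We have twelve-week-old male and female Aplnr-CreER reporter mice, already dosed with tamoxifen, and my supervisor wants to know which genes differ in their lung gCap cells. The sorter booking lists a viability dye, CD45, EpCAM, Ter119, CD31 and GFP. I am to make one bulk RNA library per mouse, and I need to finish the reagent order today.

What will GFP actually give me? It will give mostly gCap cells, with some arterial and venous cells alongside. Sections put that minority near 4%, counting large vessels, though the smallest may escape notice and the share in a sort is unknown. If one sex yields more venous cells, I will mistake that for gene regulation. Equal Gpihbp1 or Npr3 levels would not warn me, because labeled venules carry both transcripts.

So I am adding CD157 and Kit antibodies to the order, as candidates to test on spare mice of each sex. Live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets will be my parent. After drawing boundaries from fluorescence-minus-one tubes, I will collect parent, CD157⁻ Kit-high and rejected cells.

The deciding test is whether Slc6a2, Amigo2 and Gja5 drop while Aplnr remains. Rerunning cells through the sorter would only show that they meet my gates. I will tighten until those transcripts level off or cells become scarce. If the fractions do not separate, I can only report sex differences in gCap-enriched Aplnr-lineage endothelium.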